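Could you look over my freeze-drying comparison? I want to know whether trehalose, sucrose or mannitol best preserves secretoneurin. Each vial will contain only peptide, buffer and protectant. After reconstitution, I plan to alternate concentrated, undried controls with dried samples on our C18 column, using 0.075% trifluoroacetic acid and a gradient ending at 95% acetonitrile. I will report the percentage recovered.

Put a blank after each concentrated injection, or a poor protectant could get credit for peptide from the preceding control. An acidic peptide of this length is reported to carry over under such conditions, even with a finish at 98% acetonitrile, so your 95% is no assurance. The effect is described as more evident with little or no protamine, and your vials have none.

Before opening them, do this:

1. Get a clean blank, then inject your strongest standard without protamine, since protamine may coat the flow path.
2. Inject water, followed by 75 µg/mL protamine, which could dislodge peptide that water misses.
3. Once both come back clean, repeat with 75 µg/mL protamine in the standard.

Look for obvious carry-over becoming negligible or for a larger standard area, along with clear solutions and separate peaks. If you don't get that, leave protamine out, try needle washes and clear any residue with blanks.

If you do, spike every standard, control and reconstituted sample to 75 µg/mL and check recovery in one dried sample. Some carry-over may survive, so run the comparison with the blanks still in the queue.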